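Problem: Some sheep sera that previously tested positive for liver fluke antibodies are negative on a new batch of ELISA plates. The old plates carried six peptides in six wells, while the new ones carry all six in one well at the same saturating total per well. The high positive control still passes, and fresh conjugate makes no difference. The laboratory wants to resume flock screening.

Cause: Combined peptides usually yield a lower reading than an animal's best peptide would alone, even when antigen is plentiful. The likely reason is that identical copies lie too far apart for two-armed binding. Strong responses survive while modest ones can disappear, so a passing high control proves little.

Check: The effect varies between laboratories, especially for small combinations. Confirm it by testing both layouts with the same sera and detection reagents, including low positives. Subtract each serum's peptide-free blank, and establish a new cutoff for the combined well from uninfected sheep. Divide each combined reading by that serum's best single reading to obtain retention. Animals whose best reading is under the new cutoff divided by typical low-positive retention may be missed.

Remedy: Recoat with only the strong, frequently recognized peptides, sharing the total equally. Restore a weaker peptide only when it produces a net gain in positives at equal specificity. Validate on different sheep against the six-well layout and the best lone peptide. If all six are moderate and too many positives disappear, return to separate wells.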